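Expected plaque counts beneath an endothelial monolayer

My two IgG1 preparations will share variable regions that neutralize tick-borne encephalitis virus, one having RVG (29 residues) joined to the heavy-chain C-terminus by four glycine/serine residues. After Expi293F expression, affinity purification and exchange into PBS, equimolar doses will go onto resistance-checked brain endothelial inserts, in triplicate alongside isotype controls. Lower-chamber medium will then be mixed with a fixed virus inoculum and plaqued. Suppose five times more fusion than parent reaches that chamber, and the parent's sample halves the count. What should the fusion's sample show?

Let's follow the antibody from the lower chamber into the plaque assay. The parent's sample leaves half the virus infectious, so we can call its concentration one IC50. The fusion's sample then holds five IC50s, provided the two molecules neutralize equally well.

Could the peptide spoil that by disturbing folding or antigen binding? We're adding roughly 3 to 4 kDa per heavy chain, on a flexible linker at the far end of the Fc. The binding sites sit on separately folded Fab arms beyond the hinge, and their sequences are unchanged. To erase the delivery advantage, the fusion would have to lose fivefold in potency, and even a twofold loss would leave it clearly ahead. A small C-terminal extension is much more likely to affect expression yield or suffer some clipping than to do that, so similar potency is the sensible expectation. Titrating the two input stocks alongside the samples would confirm it and give us a calibration curve.

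Next we need the shape of that curve, because five times the antibody needn't mean one fifth of the plaques. Antibody should be in large excess over a countable inoculum, so its concentration sets the surviving fraction. With an ordinary Hill slope of one, survival is 1/(1 + C/IC50), giving one half for the parent and one sixth for the fusion. A slope of two would leave about 4%, while a shallow slope of 0.7 would leave about 25%. That changes the exact count but preserves the order.

So we should expect the fusion's sample to give clearly fewer plaques, roughly 17% of the isotype control count, or a little over 80% neutralization. If the control gives 100 plaques and the parent 50, we'd look for about 15 to 20, with the exact number depending on the slope.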